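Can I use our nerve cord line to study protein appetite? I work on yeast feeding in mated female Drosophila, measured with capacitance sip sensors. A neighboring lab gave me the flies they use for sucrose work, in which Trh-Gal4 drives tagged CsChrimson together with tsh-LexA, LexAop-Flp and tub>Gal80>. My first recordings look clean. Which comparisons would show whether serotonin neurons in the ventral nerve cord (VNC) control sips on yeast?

Most people would switch on the light, compare against controls and call the difference a VNC effect. That fails because this intersection can also label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain. Ordinary controls cannot tell you which labeled cells acted. The SEL cells match sugar-responsive neurons in position, so even longer sucrose sips in starved flies must be assigned to all three groups together. Changing the food leaves those cells just as exposed to the light.

Here is how I would proceed.

1. Co-stain several females of your exact genotype for the effector tag and serotonin. Count SEL and PLP cells, and treat them as present until you have shown otherwise.
2. Run full Trh-Gal4 and the brain-restricted tsh-Gal80 version alongside the intersection. The two restricted lines may share brain cells, so you cannot subtract one from the other.
3. Test fed females and females starved for about 24 hours. Deliver about two seconds of light on food contact, since VNC serotonin slows walking. Titrate intensity, and include unlit siblings and lit genetic controls.
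4. Score sip duration and inter-sip interval separately. Use Cohen's d (mean difference over pooled standard deviation) for roughly normal values, and otherwise Cliff's delta, P(test > control) − P(test < control).
5. Compare directions across lines and hunger states. Opposite signs do not locate an effect, because a few brain cells can oppose the larger population.
6. If staining confirms the pattern, describe your manipulation as "activation of VNC cells plus a few SEL and PLP cells."
7. To narrow it down, drive SEL selectively, or eliminate the brain expression and repeat. Claim the VNC only if the effect remains with the brain demonstrably unlabeled.

The evidence here is thin and concerns males on sucrose, so let your own stains and recordings establish what happens in females on yeast.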